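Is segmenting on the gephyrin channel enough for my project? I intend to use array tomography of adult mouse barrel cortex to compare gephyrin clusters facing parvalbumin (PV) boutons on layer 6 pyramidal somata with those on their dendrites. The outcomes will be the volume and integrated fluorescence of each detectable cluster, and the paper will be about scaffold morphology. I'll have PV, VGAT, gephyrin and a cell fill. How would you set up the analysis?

Yes, segment on gephyrin.

That choice causes trouble when people use gephyrin to decide whether a PV synapse exists and then compare numbers between compartments. In barrel cortex array tomography, they lose something like 20 to 33 percent at the soma and 10 percent on dendrites, so their soma-to-dendrite ratio is too small. Your outcomes, though, are the size and brightness of detectable clusters. The scaffold is the thing being studied, and you aren't inferring synapse number from it. A bouton with no visible cluster gives you nothing to measure, whatever the reason for the missing signal.

The ordinary workflow will serve you well:

1. Stain and image somata and dendrites together, using fixed exposures that avoid saturation, so that their intensities are comparable.
2. Align the serial sections, and use the cell fill to outline each soma and its dendrites. Apply one rule throughout for where the soma ends.
3. Subtract background and segment gephyrin puncta in 3D, with the same threshold and minimum size in both compartments. Exclude puncta cut off by the edge of the volume.
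4. Keep the clusters that lie at the filled cell's surface and directly face a bouton positive for PV and VGAT. Tag each as somatic or dendritic.
5. Calculate volume as voxel count times voxel volume. Calculate integrated fluorescence by summing the background-subtracted intensities within the cluster.
6. Summarize each compartment within each cell, and compare the paired values while accounting for cells that come from the same mouse.

In the paper, give your detection threshold and describe the results as measurements of detectable gephyrin clusters at PV boutons, just as you have here. Your four channels cover that question, so go ahead with the panel you planned.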